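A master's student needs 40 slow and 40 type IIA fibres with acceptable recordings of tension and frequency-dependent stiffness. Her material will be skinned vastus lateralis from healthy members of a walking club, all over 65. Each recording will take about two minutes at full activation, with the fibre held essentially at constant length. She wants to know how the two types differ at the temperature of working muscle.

**Should she record in a cool bath to spare the fast fibres?**

No. Type I and IIA fibres from such donors tolerate about three minutes of maximal isometric activation at 37°C when their ends are fixed, their first contraction is cool and length changes are tiny. IIA fibres can deteriorate in the warm under other protocols, but treating that as inevitable would leave her with data at the wrong temperature.

**What exactly should she do with each fibre?**

She applies glutaraldehyde at two sites 1–2 mm apart, clips the fibre at those sites and sets sarcomeres to 2.65 µm. Her activating solution has pCa 4.5, pH 7.0 and ionic strength 175 mEq. It holds 20 mM BES, 15 mM creatine phosphate, creatine kinase, 5 mM each of ATP, EGTA and phosphate, and 1 mM each of free magnesium and dithiothreitol.

At 15°C, she gives 30 seconds of pre-activation (pCa 8, 0.5 mM EGTA), activates, relaxes and restores the length. She then takes 1–2 minutes to reach 37°C, zeroes force again and repeats pre-activation and activation. After noting plateau tension, she runs at most four 3–200 Hz sweeps, each lasting about 40 seconds, at 0.05% of fibre length.

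She checks tension on either side of every sweep. A fall of over 10% from the initial value in that solution excludes the fibre, as does a poor curve fit. SDS-PAGE supplies its type.

**Which steps can she drop, and how many fibres should she allow for?**

She should drop none. Reduced mechanical damage is a possible reason for survival, but brief heating, solution composition or good handling could matter more, and only the complete procedure is sure to retain the helpful steps. With about 95% usable, 40/0.95 rounds up to 43. She should budget for about 43 fibres of each type and record at 37°C.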